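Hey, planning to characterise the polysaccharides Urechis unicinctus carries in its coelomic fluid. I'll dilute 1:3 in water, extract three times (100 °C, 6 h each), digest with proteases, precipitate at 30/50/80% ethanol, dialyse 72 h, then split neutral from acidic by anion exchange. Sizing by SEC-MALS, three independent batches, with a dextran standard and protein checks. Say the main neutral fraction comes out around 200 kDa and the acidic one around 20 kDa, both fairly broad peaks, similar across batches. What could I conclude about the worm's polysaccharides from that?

The material starts as free glycans, protein-bound glycans and, unless cells are removed, intracellular stores such as glycogen. It then spends up to 18 hours at 100 °C. Ordinary glycosidic bonds tolerate neutral hot water well, but labile linkages, pH drift and oxidation promoted by the fluid's haem iron can all cause breaks. Very few are needed: a 200 kDa chain contains roughly 1,200 sugars, so about one break per thousand bonds halves its number-average mass. Some shortening is plausible, although its extent cannot be predicted.

Proteases next dismantle any protein cores. This could change the answer entirely, because a large proteoglycan can release 20 kDa acidic chains without any sugar linkage breaking. Animal acidic polysaccharides are commonly protein-bound, making this likely.

Ethanol precipitation and dialysis then discard small material, including telltale fragments, while coagulated protein and the column may retain other portions. SEC-MALS measures only the survivors. Dextran checks the instrument, and matching batches show reproducibility, but neither reveals consistent processing damage. Broad peaks fit either natural variation or cleavage.

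The supported conclusion is that this procedure reproducibly yields a neutral fraction near 200 kDa and an acidic fraction near 20 kDa. Those cannot yet be called the sizes in the worm, where the parent molecules may be considerably larger. Establishing that requires cold-processed, cell-free fluid, fractionated and sized with and without protease, alongside portions heated for increasing times. Sizes unchanged by both treatments would support a native assignment.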